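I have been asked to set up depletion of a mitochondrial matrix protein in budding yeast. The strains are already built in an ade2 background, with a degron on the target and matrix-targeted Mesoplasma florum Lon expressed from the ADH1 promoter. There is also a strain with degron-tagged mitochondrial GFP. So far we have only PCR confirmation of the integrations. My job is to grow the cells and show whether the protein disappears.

The first thing to settle is the medium. Habit says mid-log cells in YPD plus adenine, but that could make a working system look dead. In ade2 yeast, this protease gives detectable degradation only when adenine runs low and growth slows, even though its promoter is constitutive.

I will use 0.67% yeast nitrogen base without amino acids, 2% glucose and just 19 mg/L adenine. It also needs 380 mg/L leucine, 76 mg/L of each other standard amino acid, 7.6 mg/L para-aminobenzoic acid and, for ura3 strains, 76 mg/L uracil.

Fresh colonies go into 5 mL in 50 mL tubes, at 30°C and 180 rpm for 16–18 hours. I must not dilute them back in the morning. Reddening will tell me that the adenine is spent, so nobody should add more to prevent it.

Before harvesting, I will check that the reporter has dimmed in most cells. Protease-free and degron-free controls must be collected at the same time, because untagged mitochondrial GFP brightens under these conditions. Only then is the target worth blotting.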